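It is easy to credit dendritic cells with an appetite that belongs to their neighbours. In mouse marrow cultured with the growth factor FLT3L, the surface markers used to sort one class of these immune cells also collect precursors that swallow far more antigen. A label that distinguishes well in one setting can gather strangers in another.

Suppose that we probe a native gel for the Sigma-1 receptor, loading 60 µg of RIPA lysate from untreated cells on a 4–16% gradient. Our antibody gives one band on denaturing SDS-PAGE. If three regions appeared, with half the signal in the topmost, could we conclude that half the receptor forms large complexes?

That conclusion trusts a label outside the conditions that tested it, where anything else it recognises joins the count. The antibody is our sorting rule, and a native gel, which presents different protein surfaces and complexes, is our mixed culture. We risk crediting the receptor with something else's size.

The analogy cannot say which region is false, but in this system the top one is probably non-specific. It can persist in cells lacking the receptor and fade with lighter loading, despite the clean denaturing blot. Its source is unknown.

Run wild-type and knockout lysates together at 25 and 60 µg, accepting only regions that vanish in the knockout. Confirm that treating cells for three hours with the antagonist BD-1047, at 2 µM, moves signal from the lower region (protomers) to the middle (oligomers). Then report the oligomer fraction as middle divided by middle plus lower.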